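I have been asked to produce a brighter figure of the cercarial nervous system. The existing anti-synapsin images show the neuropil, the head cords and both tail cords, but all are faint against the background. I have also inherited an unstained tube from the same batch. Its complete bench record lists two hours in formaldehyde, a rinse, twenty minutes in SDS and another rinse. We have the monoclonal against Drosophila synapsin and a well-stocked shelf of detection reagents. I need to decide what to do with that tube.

My normal response to a faint but correct pattern is to amplify it. The weakness of that response is that amplification cannot restore an epitope that has been destroyed. I would worry about this if the cercariae had been treated with Proteinase K, which impairs synapsin staining, probably by digesting the site the antibody binds.

The record shows only fixative and detergent, so there was no digestion. The expected anatomy is also all there. I can treat this as an ordinary detection problem and use tyramide on the animals I already have.

1. I will rinse them in PBS with 0.3% Triton X-100, allowing them to settle between changes.
2. I will block for about 2 hours in that buffer supplemented with 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
3. I will set a few aside as a control without primary, and give the rest anti-synapsin overnight at 4 °C.
4. After washing for over 2 hours, I will give both groups peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature.
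5. I will wash for another 2 hours and develop with fluorescein tyramide at 1:50.
6. Finally, I will wash out the reagent, add DAPI and mount.

I want to see the same anatomy with better contrast, including a neuropil ringed by nuclei and clear commissures between the head cords. The control will tell me whether the detection reagents produce signal on their own.

Support for the improvement with tyramide is only qualitative, so I will not promise a particular gain. I can judge it by carrying a small aliquot through ordinary fluorescent secondary, at 1:400–1:500 overnight at 4 °C, and comparing the cords with the neighboring background in each preparation.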